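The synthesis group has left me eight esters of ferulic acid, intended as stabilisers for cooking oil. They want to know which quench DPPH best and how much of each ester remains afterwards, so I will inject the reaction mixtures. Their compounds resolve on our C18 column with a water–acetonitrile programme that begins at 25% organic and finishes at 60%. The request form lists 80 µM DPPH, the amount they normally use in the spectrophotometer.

I should plan on about 2.5 mM DPPH and confirm that level with ester-free injections. With this much water in the eluent, the chromatography reduces the radical unaided, easily by more than the 80 µM requested. Good and poor stabilisers would then give equally empty traces. Even 1 mM isn't reliably safe.

For confirmation, I'll make six methanolic solutions evenly spaced from 0.5 to 3 mM and run them with the real programme and injection volume, keeping acid out. I need two areas from each, the radical at 517 nm and the faster-eluting DPPH-H at 330 nm. Once the first divided by the second stops growing with concentration, losses no longer dominate, assuming the detector hasn't topped out. I'll work beyond that point. A bend near 2 mM is only a guide from one setup, and switching columns would mean looking again.

Then I'll combine five parts 3 mM DPPH with one part 3 mM ester, if 2.5 mM holds, and compare each radical peak with a solvent control, diluting esters that nearly exhaust it.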